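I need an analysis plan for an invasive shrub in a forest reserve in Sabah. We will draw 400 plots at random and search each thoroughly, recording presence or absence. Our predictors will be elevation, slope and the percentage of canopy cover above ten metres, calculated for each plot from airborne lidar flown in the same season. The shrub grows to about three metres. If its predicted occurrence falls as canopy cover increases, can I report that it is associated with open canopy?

Yes. Fit the model and interpret the canopy curve in the ordinary way.

Falling curves are unsafe to read as habitat avoidance when the predictors are consensus land cover scores. Those scores blend the amount of cover with agreement among source maps, so a low value has two meanings. Your predictor is a lidar measurement of the canopy over each plot, and a low value means that there is little tall canopy. Your plots are also chosen at random and searched whether or not the shrub is there, so the records do not depend on where collectors like to go.

1. Build a table with one row per plot, containing presence or absence, canopy cover, elevation and slope. Use the same plot boundary for the field record and the lidar summary.

2. Fit a binomial model with a logit link, using presence as the response and all three predictors. You have recorded absences, so there is no need to generate background points. A smooth term for canopy cover will let the data show whether the decline is steady or begins only beyond a certain amount of cover.

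3. Assess the fit as you would for any plot survey, using residuals and cross-validated predictions.

4. Plot the predicted probability of presence across the observed range of canopy cover, holding elevation and slope at their medians. Add a 95% confidence band.

5. Express the size of the association in terms that reserve staff can use. Choose a typical open plot and a typical closed plot from your canopy values, and give the predicted probability and its interval for each.

If the fitted curve shows a clear decline, report that the shrub is associated with open canopy in this reserve and becomes less frequent as tall canopy cover increases, after accounting for elevation and slope. Use that curve as the main habitat figure.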